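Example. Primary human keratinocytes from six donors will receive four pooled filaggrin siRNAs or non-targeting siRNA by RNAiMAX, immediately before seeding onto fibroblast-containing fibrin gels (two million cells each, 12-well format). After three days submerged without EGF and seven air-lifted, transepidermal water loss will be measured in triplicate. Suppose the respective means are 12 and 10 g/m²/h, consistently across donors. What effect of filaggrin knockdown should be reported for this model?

Your readout comes ten days after a single transfection, so I would first consider whether silencing lasts until filaggrin is made in the granular layer. Loss of siRNA activity is driven largely by cell division. Two million keratinocytes in a 12-well format are already at or above confluence, so they should divide relatively little before differentiating. Useful knockdown is therefore likely to persist, and a filaggrin blot or stain at harvest will show its extent. Partial recovery would tend to shrink the difference you see.

The other consideration is that water loss from a culture on a wet fibrin gel can include evaporation of surface moisture. To explain your result, that contribution would have to be about 2 g/m²/h higher in the knockdown cultures, donor after donor. With identical gels, air exposure and equilibration before measurement, that is unlikely. Both arms also receive RNAiMAX and siRNA, so the general effects of transfection are accounted for.

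I would report that filaggrin knockdown increased transepidermal water loss by 2 g/m²/h, from 10 to 12, or 20% relative to non-targeting controls, indicating a modest impairment of the water barrier after seven days at the air interface. Give the confidence interval from the six paired donor differences alongside the degree of knockdown achieved. The figure applies to siRNA knockdown in this model and need not match the effect of complete filaggrin loss in living skin.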